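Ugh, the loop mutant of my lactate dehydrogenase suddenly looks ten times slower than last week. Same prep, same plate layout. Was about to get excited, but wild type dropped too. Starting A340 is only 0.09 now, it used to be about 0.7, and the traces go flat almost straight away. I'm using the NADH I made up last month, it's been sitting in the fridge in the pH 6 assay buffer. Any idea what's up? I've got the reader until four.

Your NADH has almost certainly degraded. It's unstable in acid, and a month at pH 6 is plenty even in the fridge. With so little left, and some of that 0.09 coming from the plate, the reaction runs out almost immediately for both enzymes.

Make fresh NADH from powder at about 10 mM (roughly 7 mg/mL for the disodium salt) in 10 mM Tris at pH 8 to 8.5, and keep it dark on ice. A 1:100 dilution should read about 0.62 in a 1 cm cuvette. Don't just add more of the old stock, because its breakdown products can inhibit LDH.

Before using a whole plate, read buffer alone, old NADH and fresh NADH at your usual concentration and volume. Fresh should be back near 0.7. If it's also low, check the dilution, well volume and 340 nm setting, then try another bottle of powder. If it starts high but drops before your first read with enzyme, dilute the enzyme further.

Then run a few wild type wells, and if they match last week, repeat the plate, discarding today's earlier rates. Add NADH to the pH 6 buffer just before reading and include wells without enzyme to measure background decay. It should all take about an hour, and making NADH fresh each assay day will stop this recurring.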